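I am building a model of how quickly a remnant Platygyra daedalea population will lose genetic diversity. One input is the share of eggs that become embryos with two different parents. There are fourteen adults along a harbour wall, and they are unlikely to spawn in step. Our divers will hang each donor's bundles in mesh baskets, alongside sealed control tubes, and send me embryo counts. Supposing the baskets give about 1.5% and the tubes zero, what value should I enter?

Have the larvae and their possible parents genotyped, and enter only the outcrossed part of that 1.5%. Bundles of this coral can self at about that level inside mesh without any embryos appearing in sealed controls. Your true input could be zero, and using 1.5% would then make the model mix genes between colonies that never mated.

Ask the field team to do the following.

1. Collect tissue from all fourteen adults and any other gravid colony close by, and never pool eggs between donors. Matching a control tube to each donor may be useful.

2. Count embryos in baskets and tubes at three and six hours after release. The later count can expose selfing in concentrated self sperm, although tubes can apparently remain blank even then. Sealing might suppress fertilisation, or colony differences and gamete ageing might be responsible. You can get your input without settling that.

3. Transfer embryos to rearing vessels at around four cells, taking the stragglers too, and grow them for a minimum of 36 hours.

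4. Type offspring and adults at roughly 650 filtered SNPs.

5. Identify fathers with both CERVUS, at 95% confidence, and COLONY. Enable selfing and make each mother a candidate sire. Offspring with reduced heterozygosity and nothing but maternal alleles are selfed, or possibly products of sperm-triggered parthenogenesis. Either way, they lack a second genetic parent.

Your input is total fertilisation times the outcrossed share of genotyped larvae. For example, a share of one fifth would give 0.015 × 0.2 = 0.003. Record the number of larvae and mothers beside it, noting that only successfully sequenced survivors are represented.

If there is no budget for sequencing, label 1.5% as a maximum that could all be selfing, and run the model across the range from zero to that value.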